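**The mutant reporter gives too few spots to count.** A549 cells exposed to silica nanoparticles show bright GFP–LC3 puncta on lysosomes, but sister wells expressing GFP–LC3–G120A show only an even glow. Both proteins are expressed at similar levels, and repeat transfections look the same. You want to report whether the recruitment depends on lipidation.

**Possible causes.** Lipidation may be required, or endogenous lipidated LC3 may be crowding out a mutant that can bind. Such masking is sparsely documented, but these wells cannot exclude it.

**Remedy.** Repeat the exposure with each reporter in parental cells and in ATG5 knockouts that show no LC3-II under chloroquine. Score lysosomal puncta above each combination's own vehicle level. If knockouts recruit both constructs, report lipidation as dispensable. If they recruit neither despite retaining the target lysosomes, dependence is supported. Meanwhile, say only that G120A was not recruited in cells containing lipidated LC3.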